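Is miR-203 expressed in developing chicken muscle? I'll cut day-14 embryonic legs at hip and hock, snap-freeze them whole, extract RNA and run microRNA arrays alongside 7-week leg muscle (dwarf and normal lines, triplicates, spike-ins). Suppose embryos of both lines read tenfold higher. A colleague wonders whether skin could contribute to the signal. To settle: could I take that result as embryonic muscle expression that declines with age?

An array reports the average of all RNA in the sample. A whole day-14 leg contains skin, feather follicles, cartilage and bone as well as muscle, whereas the 7-week sample is muscle alone. Because miR-203 is highly enriched in differentiating epidermis, this mismatch matters. Roughly, if skin supplied 10% of the RNA at a hundred times the muscle level, it would produce the entire tenfold difference. Both lines share the mismatch, and neither triplicates nor spike-ins correct it.

So no, the result would establish neither embryonic muscle expression nor a decline. Dissect the same skin-free muscle at both ages, check epidermal keratin transcripts for carryover, and localise miR-203 by in situ hybridisation.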